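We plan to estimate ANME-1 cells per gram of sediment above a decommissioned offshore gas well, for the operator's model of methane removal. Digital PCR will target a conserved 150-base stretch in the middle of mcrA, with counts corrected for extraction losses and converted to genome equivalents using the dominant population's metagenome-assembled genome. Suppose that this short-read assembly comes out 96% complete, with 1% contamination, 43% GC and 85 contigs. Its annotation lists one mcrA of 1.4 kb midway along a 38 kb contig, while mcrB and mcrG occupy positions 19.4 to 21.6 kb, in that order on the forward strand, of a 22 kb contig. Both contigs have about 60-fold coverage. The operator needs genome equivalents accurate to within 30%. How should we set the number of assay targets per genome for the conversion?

My first thought is one target per genome, since the annotation lists one mcrA. But if there are really two, I would report double the true abundance, far outside the 30% tolerance.

Does 96% completeness protect me? It describes recovery of marker genes and says little about repeats, which short reads often collapse or leave unassembled. Low contamination and matching coverage suggest that both contigs belong to this population, while the GC content tells me nothing about copy number.

The gene positions trouble me more. In ANME-1, I expect mcrB, mcrG and mcrA to run together in that order. Here mcrG ends only 22 − 21.6 = 0.4 kb from the contig's end, so the assembly stops inside the place where a 1.4 kb mcrA should be. The annotated mcrA has about (38 − 1.4)/2 = 18.3 kb on either side, so it cannot simply be the continuation. It may be a second copy, with similarity between the two having broken the assembly at the operon. A conserved assay would probably count both.

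Could the only mcrA have moved, or been misassembled? Either is possible, although relocation would leave the position of the break a coincidence. Equal coverage does not decide it, because doubling the depth over this gene would raise its contig's average by only 60 × 1.4/38, or about 2.2 reads per base.

I expect two targets per genome, with moderate confidence, but would set the divisor from the existing reads. I would map them to the assembly and divide the depth across the assay site and adjacent mcrA sequence by the median depth of this population's single-copy genes. About 120/60 = 2 would support two, and 60/60 = 1 would support one. If the ratio is intermediate, I would use the ratio measured by digital PCR against a single-copy ANME-1 gene, on DNA fragmented enough to separate linked copies.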